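A comparison misleads when the treatment also reaches the baseline. Today's reading had a good example. Repeated ultraviolet exposure of one face of a mouse ear adds deep pigment there, while the shaded face loses some, and nobody knows why. Comparing faces exaggerates the gain, so each must be judged against unexposed animals.

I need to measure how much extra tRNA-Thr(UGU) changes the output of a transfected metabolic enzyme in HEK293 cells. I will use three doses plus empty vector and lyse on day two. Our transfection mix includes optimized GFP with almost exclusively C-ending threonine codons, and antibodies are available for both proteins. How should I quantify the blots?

GFP is my shaded face. Its codons seem to shelter it, but it shares the enzyme's ribosomes and tRNA pool. The ear cannot tell me which way it will move. That is a separate fact: GFP goes up, so dividing by it would shrink the enzyme's response and might persuade me that tRNA supply hardly matters.

Nearly lacking the matching codon does not protect a reporter from this scarce tRNA in HEK293 cells. I will therefore treat both proteins as outcomes, as one would both faces. Unlike the ears, my lanes also need a loading correction, so I will stain total protein and divide each band by that, then by the corresponding empty-vector value. I will average independent transfections and run the same doses on GFP alone, in case the enzyme itself affects it.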